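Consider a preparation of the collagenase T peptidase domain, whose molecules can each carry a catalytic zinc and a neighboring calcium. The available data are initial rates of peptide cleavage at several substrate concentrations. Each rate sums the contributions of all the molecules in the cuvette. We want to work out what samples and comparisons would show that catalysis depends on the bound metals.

Remove the metals reversibly, which for this domain means using EDTA. The reason follows from a simple accounting.

After chelation, let a fraction a remain active, a fraction b be inactive but reloadable, and the rest be permanently inactive. Vmax is proportional to a before metals return and to a + b afterward. Therefore:

Fold rescue = (a + b)/a.

Overnight 1,10-phenanthroline leaves a near one half but b near zero. The ratio stays near one with zinc, calcium or both, even though the enzyme needs zinc. EDTA leaves a large b, which becomes active when zinc and calcium arrive together. Yet a remains substantial, possibly because closed molecules shield their metals, so expect a ratio of only about four.

Each step then has a purpose.

1. To generate b, incubate with 10 mM EDTA overnight at 4 °C. Carry a mock alongside.
2. To remove chelator, desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2.
3. To identify the requirement, give both preparations, at 0.1 mg/ml, no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C. Retitrate zinc in other buffers, since Tricine binds it.
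4. To obtain rates, follow FALGPA at 345 nm and 25 °C with about 10 µg/ml enzyme in matching buffers. For the lowest baseline, also assay stripped enzyme in 1 mM EDTA.
5. To extract Vmax, fit v = Vmax[S]/(Km + [S]) over about 0.03 to 3.5 mM, using independently repeated triplicates. Km should barely move if only the active fraction changes.
6. To calculate recovery, divide by Vmax for the mock given both metals, since unsupplemented enzyme may itself be half inactive.

These expectations concern one domain, one peptide and overnight exposure, and laboratories do not all agree. Check b for your preparation by trying the four additions after each chelator.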